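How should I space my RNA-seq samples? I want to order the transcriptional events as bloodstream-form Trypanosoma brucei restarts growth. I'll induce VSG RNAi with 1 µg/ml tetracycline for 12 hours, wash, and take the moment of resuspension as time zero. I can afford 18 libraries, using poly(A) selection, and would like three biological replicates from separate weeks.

Best answer: Your schedule treats the removal of a stimulus as the moment it ceases. With a large overdose, those moments may separate, since the remnant has to fall below its active level first.

You'd be adding some 500 times the necessary tetracycline. Nobody can promise that this delays release, but if it does, your early libraries will describe continued knockdown, and differences in washing could shift the replicates against each other.

So settle the dose before the timetable. Use doxycycline, which at about 300 pg/ml stops growth fully and, potent as it is, lets cells recover after washing. Merely cutting tetracycline to the 2 ng/ml needed reportedly gives more variation between experiments, which you can ill afford. Compare 0, 0.03, 0.1, 0.3, 1 and 3 ng/ml doxycycline with your present induction, and keep the lowest that equals it in all repeats.

Then pilot the washout with counts and VSG qPCR. Provisionally, expect growth after about a day and normal mRNA within two and a half, though that rests on one line. If your pilot agrees, sample at 0, 12, 24, 36, 56 and 72 hours.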